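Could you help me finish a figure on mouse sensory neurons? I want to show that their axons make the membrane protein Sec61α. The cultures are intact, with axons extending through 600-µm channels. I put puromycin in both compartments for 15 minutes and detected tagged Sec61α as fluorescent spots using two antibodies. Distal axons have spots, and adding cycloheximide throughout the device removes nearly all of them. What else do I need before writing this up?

A quick write-up would credit axons with protein that cell bodies may have supplied. Crossing your channels during the pulse takes only about 0.7 µm/s, which fast transport can manage. Cycloheximide everywhere silences both sources, so it cannot distinguish them. For now, report new Sec61α in axons, with its origin unresolved.

Set up three groups of sister devices. Use identical pulses, keep less fluid on the treated side to oppose leakage, and fix at once.

1. Give puromycin only to axons (A). This is the essential change. Check that their cell bodies stay virtually unlabelled.
2. Give it only to cell bodies (S). Confirm that they label, then count axonal spots to measure crossover.
3. Pretreat axons with cycloheximide before axonal puromycin (B).

Across independent cultures, score spots per tubulin-positive axonal area at matched distances. With blank cell bodies, A above B supports local synthesis, and A above S strengthens the case. Do not subtract S, since cell bodies are unlabelled in A. Finally, check that about 24 hours of axon-only Sec61α siRNA reduces the spots.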